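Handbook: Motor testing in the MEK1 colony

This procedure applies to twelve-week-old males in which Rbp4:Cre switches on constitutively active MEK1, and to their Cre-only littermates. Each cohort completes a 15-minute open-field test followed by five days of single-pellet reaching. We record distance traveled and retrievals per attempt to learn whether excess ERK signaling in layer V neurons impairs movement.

1. Never put this cross on daily rations. The driver also recombines in liver, which enlarges, and mutants can die even on diets designed to preserve 90% of body weight.
2. Withhold chow from both genotypes for 2-4 hours, beginning with two, to motivate reaching without prolonged hunger.
3. Test once daily for 5 minutes, while interest is high, then restore food.
4. Inspect body condition daily, because weight can mislead. Illness means ending fasts and contacting the veterinarian.
5. Describe shorter open-field distances as possibly systemic, since liver disease alone can reduce locomotion.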